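Timing the loss of fluorescence from the Golgi is supposed to reveal how much a sorting factor contributes to protein export. From today's reading, though, cargo can drain away through unsorted tubules when sorting fails. The rate may look normal until the microtubules that those tubules need are disrupted.

I also read about lamins, the proteins lining the nucleus. A lipid anchor can keep a badly assembling mutant in place and apparently immobile, so two different measurements agree on the wrong answer. In both cases, a second mechanism props up the measurement, and repeating it would only reproduce the error.

Now to my own task.

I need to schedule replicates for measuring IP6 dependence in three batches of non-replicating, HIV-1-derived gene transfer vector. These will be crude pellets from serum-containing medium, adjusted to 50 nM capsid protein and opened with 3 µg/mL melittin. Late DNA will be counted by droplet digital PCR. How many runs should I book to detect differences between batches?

Replication won't help if something besides the omitted factor sustains my endpoint, because that shrinks the effect in every run. Leaving out IP6 is my sorting defect, and unstripped envelope may be my tubules or anchor. Crude pellets could carry different amounts of lipid that soaks up melittin. A dirtier batch might then seem to have sturdier capsids, very reproducibly.

That is only a suspicion. But at this input, late DNA can form without added IP6 below about 2.5 µg/mL, possibly through membrane protection, and contaminating lipid may shift that boundary. My dose leaves little margin, however good the yield.

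I'll book a pilot first, testing each batch at 1, 2.5, 5, 10 and 20 µg/mL, with and without 40 µM IP6, plus no-dNTP controls. I want a dose, perhaps near 10, where every batch's supplemented-to-unsupplemented ratio has plateaued and supplemented synthesis is strong. The scatter between repeats at that dose will set my replicate number.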